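How can something pass a test and still be broken? Chromosomes in certain Arabidopsis mutants appear whole during the first meiotic division, then fragment during the second. Attachment to their sister chromatids probably conceals the breaks, so early scoring exaggerates repair.

Algae after months of storage can likewise give a reassuring fluorescence ratio while transporting no measurable electrons. The ratio reflects what the remaining machinery might do, without making it work under sustained light. Each test is less exacting than the task.

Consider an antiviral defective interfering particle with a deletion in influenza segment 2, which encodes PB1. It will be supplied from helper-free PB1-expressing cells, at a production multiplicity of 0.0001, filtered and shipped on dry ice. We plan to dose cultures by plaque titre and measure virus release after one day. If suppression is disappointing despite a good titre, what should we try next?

The dose rests on a trial that excuses the product from part of its work, and such trials overrate it. Plaque formation resembles the first division or the algal ratio, while interference is the exacting task. We might wrongly decide that this deletion interferes poorly.

A segment whose protein comes from the cell becomes dispensable, so plaque and haemagglutination titres need not reflect it. With segment 1 deletions, very low multiplicity can give normal titres but much less interfering RNA and over tenfold weaker suppression, probably through multiplication of particles without it. For segment 2, this remains a suspicion.

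Request a batch made at 0.01. Compare the two for deletion-junction RNA relative to segments 5 and 8, and for suppression in non-complementing cells challenged at 0.01. If the suspicion holds, the new batch should do better on both at equal titre.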